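A shortage that nobody has noticed is easily read as a limit of the organism or an effect of the treatment.

Mouse muscle stretched in a simple glucose and amino acid bath switches on growth signalling, yet makes no detectable extra protein. In complete culture medium it does both. Better nutrition is a possible explanation, though the ingredient is unknown.

Early-weaned mouse pups kept apart from their mothers have high stress hormone on recovery gel, but nearly ordinary levels on moist chow. The gel's scant protein and vitamins may be responsible. Both diets look adequate because they contain calories.

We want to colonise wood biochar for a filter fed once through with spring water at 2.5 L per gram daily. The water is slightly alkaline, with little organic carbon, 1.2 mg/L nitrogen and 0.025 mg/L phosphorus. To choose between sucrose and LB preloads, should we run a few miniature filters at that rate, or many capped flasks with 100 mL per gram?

The options differ in how much support accompanies the calories.

- Adsorbed sucrose corresponds to the bath's glucose or the gel's energy.
- The flask corresponds to the incomplete diet, its water offering 0.0025 mg phosphorus per gram.
- Renewed water corresponds to complete medium or chow.

Flasks could therefore reject sucrose for want of minerals, however many replicates agreed.

Choose the miniature filters, because sufficiency depends on the total passing through. Eight days supply 24 mg nitrogen and 0.5 mg phosphorus per gram, while 24 mg sucrose calls for roughly 1.2 and 0.26 mg. On activated carbon, such flow lets sucrose outperform LB severalfold, peaking temporarily near day eight. For biochar that is only a suspicion, since it may hold sugar less well. Confirm uptake and retention by measuring dissolved organic carbon, then compare sucrose, LB and unloaded filters on days 4, 8 and 16.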